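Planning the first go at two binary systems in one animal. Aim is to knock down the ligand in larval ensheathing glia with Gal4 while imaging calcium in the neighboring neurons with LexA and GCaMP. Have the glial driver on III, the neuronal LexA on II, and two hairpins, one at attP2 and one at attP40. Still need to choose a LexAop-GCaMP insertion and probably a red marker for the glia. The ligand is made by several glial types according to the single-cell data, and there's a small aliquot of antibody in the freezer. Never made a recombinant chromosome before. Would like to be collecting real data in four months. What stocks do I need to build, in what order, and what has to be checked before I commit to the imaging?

I'd build one driver stock and a responder stock for each hairpin, which needs no recombination. Leave the red marker for a separate anatomy cross unless you need it during recording.

1. In weeks 1 to 2, order LexAop-GCaMP6s on both II and III, UAS-mCD8-RFP, a double balancer and control hairpins at attP2 and attP40. Check your drivers' landing sites, since many Janelia LexAs occupy attP40 and Gal4s attP2. Transgenes paired at one site can cross-activate, and homozygous attP40 has neuronal phenotypes of its own.

2. In weeks 2 to 6, cross each driver to its reporter and check expression at your imaging stage, especially for Gal4 in neurons or other glia. Confirm that GCaMP responds to your stimulus.

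3. Meanwhile, test both hairpins with repo-Gal4 by qPCR on larval CNS. Then confirm loss in ensheathing glia with your own driver by HCR FISH, since other glia will mask it in bulk RNA. Score those other glia against controls too, because Gal4 too weak to show a reporter can sometimes still drive RNAi. Save the antibody for one comparison of control, ensheathing and pan-glial knockdown, reared at the temperature you'll use for the imaging crosses.

4. In weeks 2 to 10, build LexA; Gal4, then GCaMP (II); hairpin (attP2), and hairpin (attP40); GCaMP (III), plus matching controls. Allow three or four generations, and use TM6B Tb and a fluorescent CyO so you can genotype larvae.

5. In weeks 10 to 14, cross drivers to responders and pilot the imaging. Commit once larvae are healthy, glial wrapping is intact, control responses are reproducible and a cross lacking LexA shows no glial GCaMP. Compare each hairpin only with its own control, because the GCaMP insertions differ.

If knockdown is weak, raise larvae at 29°C or add UAS-Dicer-2, then recheck which glia lose the transcript. If it works but calcium is unchanged, try repo-Gal4, as other glia may supply enough ligand.

Should you need red during recording, start recombining it with Gal4 now. Cross females carrying both (males don't recombine) to balancer males, pick fluorescent offspring and establish several lines. Allow about six extra weeks.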